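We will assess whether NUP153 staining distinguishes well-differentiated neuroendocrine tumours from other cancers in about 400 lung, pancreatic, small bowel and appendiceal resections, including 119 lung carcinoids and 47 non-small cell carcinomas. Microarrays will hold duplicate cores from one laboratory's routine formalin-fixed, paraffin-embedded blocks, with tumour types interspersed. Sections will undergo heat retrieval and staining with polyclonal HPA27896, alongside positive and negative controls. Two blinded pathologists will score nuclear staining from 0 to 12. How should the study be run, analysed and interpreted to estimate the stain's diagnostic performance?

Let's start with whether processing could draw the pattern for us. Formalin can mask epitopes, but to manufacture a useful classifier it would have to affect one tumour class strongly and consistently. We have resections from one laboratory, heat retrieval, a polyclonal antibody and tumour types interspersed on the slides. Some variation between blocks is likely, but a wholesale split by diagnosis is not. Routine paraffin tissue is also exactly where we would use the test.

Next we ask what the stain recognises. NUP153 is a widespread nuclear pore protein, so selective staining could reflect abundance, epitope accessibility or cross-reactivity. That matters for claims about NUP153 biology, but it doesn't alter how accurately this antibody classifies tumours.

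So we can run the study as planned. We establish reference diagnoses independently of the stain, then fix the positivity threshold and the rules for combining cores, handling lost cores and resolving disagreements. We count each patient once and report weighted kappa between readers. We calculate sensitivity and specificity with confidence intervals, plus the ROC curve across the 0 to 12 scale, validating any threshold chosen from these data separately.

We report by site, with the 119 carcinoids against the 47 non-small cell carcinomas as the clearest comparison. If specificity were about 90%, those 47 would give an interval of roughly 77% to 96%. We can interpret the results as this assay's performance in resections of the tumour types sampled, with predictive values depending on clinical prevalence and use on small biopsies needing its own validation.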